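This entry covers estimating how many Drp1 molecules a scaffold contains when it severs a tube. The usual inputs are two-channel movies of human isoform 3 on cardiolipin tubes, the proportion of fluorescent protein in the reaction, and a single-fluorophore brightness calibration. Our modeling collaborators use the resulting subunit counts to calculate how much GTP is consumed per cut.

Scaling brightness by the labeled fraction undercounts subunits if unlabeled Drp1 builds the working scaffolds.

1. Test the probe alone for tube binding and cardiolipin-stimulated GTPase activity, because mixtures mask defects. Reject stimulated-to-basal ratios near one.
2. Avoid routine Alexa 488 maleimide labeling, which essentially eliminates stimulation. BODIPY-FL iodoacetamide can preserve it but may aggregate Drp1.
3. Consider validated C-terminal mEGFP fusion mixed 1:1 with unlabeled protein, which can work although GFP impairs either end.
4. Check both termini yourself before counting, because labs report conflicting outcomes.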